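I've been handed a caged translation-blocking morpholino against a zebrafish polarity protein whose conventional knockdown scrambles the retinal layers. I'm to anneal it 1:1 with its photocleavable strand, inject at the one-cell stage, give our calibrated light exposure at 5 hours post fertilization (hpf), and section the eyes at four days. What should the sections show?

Any switch that merely stops production can take effect too late, since the product outlasts it. That is why targeting photoreceptor differentiation at 52 hpf means irradiating around 30 hpf. A ten-hour lead leaves the cells looking misleadingly normal, probably because they retain protein.

For that to mislead me, though, the event must follow closely on the light. At 5 hpf there is no eye yet, and the layers are well over a day away. Uncaging this early should reproduce the conventional knockdown.

I expect disrupted layering in irradiated embryos and orderly layers in their unirradiated siblings. I'll run the schedule as written.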